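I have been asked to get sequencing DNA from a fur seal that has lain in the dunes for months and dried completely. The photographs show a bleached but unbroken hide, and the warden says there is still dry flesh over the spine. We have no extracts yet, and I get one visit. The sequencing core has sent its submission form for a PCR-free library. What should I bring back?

Above all, I should freeze deep muscle at −20 °C, bagged without ethanol, and take several extractions' worth because it may yield little. In mummified dolphins, muscle kept this way can hold longer DNA than skin or muscle in ethanol, probably helped by shelter from the weather. The hide may give me more and cleaner DNA, but concentration won't tell me how broken it is. Results in dolphins vary among labs, and a seal is an extrapolation, so I'll run hide and muscle extracts on one gel before choosing.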